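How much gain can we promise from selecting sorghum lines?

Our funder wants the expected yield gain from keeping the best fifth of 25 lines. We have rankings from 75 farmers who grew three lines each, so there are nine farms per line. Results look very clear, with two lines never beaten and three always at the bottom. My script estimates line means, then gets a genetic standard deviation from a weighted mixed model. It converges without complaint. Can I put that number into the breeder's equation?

Five of your lines always finished first or always finished last. Without upsets they have no finite estimates, whatever the optimizer prints. Their huge variances leave them almost no weight, so your genetic SD mostly describes the middle of the collection and is probably too small.

Gain equals selection intensity × accuracy × genetic SD, so you would probably undersell selection. Deleting those lines also trims the spread, and no general multiplier repairs it.

Plot the quasi-variances of the line means against the means and look for steep tails. Next, simulate your allocation with normal yields over a range of true SDs, including some well above your estimate. Convert to ranks, rerun your script, and record bias and failed fits.

Use that to size another season. Roughly 30 farms per line usually do if genetic SD is under twice residual SD, whereas wider spreads may demand more than 100. Those figures come from a narrow set of single-environment simulations, hence your own check.

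For now, give the funder the shortlist, since order holds up much better than spread, and postpone the gain forecast.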